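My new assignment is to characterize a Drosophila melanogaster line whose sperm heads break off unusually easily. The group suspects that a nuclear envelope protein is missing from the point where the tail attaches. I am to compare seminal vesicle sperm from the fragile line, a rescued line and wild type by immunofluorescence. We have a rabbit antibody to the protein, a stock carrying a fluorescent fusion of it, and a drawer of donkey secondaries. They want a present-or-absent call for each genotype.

I should detect the rabbit antibody with a VHH nanobody, and establish on mature sperm that the nanobody alone leaves the attachment point unstained. The centriole sits there, and most donkey and goat IgG secondaries bind at or beside it regardless of any primary. With a donkey conjugate I could score all three genotypes as "present" and discard a correct hypothesis. Working through the drawer is a poor bet, since changing dye or target species does not reliably help.

Here is my order of work.

1. I will obtain a fluorescent anti-rabbit VHH, with chicken IgY anti-rabbit as my fallback.
2. I will squash seminal vesicles from each genotype, fix in methanol and block in BSA.
3. Each genotype gets three slides. One receives the primary, one receives equally concentrated nonimmune rabbit IgG, and one receives buffer. The nonimmune slide matters because my primary is whole IgG and might be retained at the same spot.
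4. After washing, all slides get the nanobody overnight at 4 °C.
5. I will wash for five minutes three times in PBS with 0.1% Triton X-100, then three times in PBS, before adding DNA stain and mounting.
6. Holding the imaging settings fixed, I will inspect the controls first, looking at the bases of mature nuclei. Earlier stages can be blank even with an unsuitable reagent. If a control has a dot, I adjust the dilution or change the reagent before scoring.
7. I will verify the wild-type location with the fluorescent fusion, then make the calls.

Only a few VHH and IgY conjugates have been examined this way, so my own controls decide whether mine is usable. Nobody knows why IgG binds here, and I cannot assume that serum blocking, a shorter incubation or Fab fragments would be an adequate shortcut.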